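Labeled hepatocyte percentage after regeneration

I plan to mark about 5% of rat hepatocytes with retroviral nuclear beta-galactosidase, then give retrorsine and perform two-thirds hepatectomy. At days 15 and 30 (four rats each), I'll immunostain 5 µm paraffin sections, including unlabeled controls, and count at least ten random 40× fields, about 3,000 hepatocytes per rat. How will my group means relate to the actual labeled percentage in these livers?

The main thing to weigh is that regeneration after retrorsine is clonal, so labeled cells will sit in patches that grow and merge. That would distort a count of clusters, but you are counting cells in random fields, which samples each patch in proportion to the tissue it occupies. Merging doesn't change whether a cell is positive. Patchiness does cost precision, because 3,000 neighboring cells represent far fewer independent clones. As a rough estimate, a group mean near 5% could have a standard error of one to three percentage points, probably worse at day 30.

Sectioning could also matter, since a 5 µm slice misses many nuclei and preferentially catches large megalocyte nuclei. Scoring only cells with a visible nucleus avoids false negatives. The size effect would shift the percentage substantially only if megalocytes and small hepatocytes were labeled at very different rates, which is unlikely if both descend from the pool you marked.

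Your group means should therefore track the actual labeled percentage at each time, with sampling scatter but no important systematic shift. Spread the fields across lobes, add more if patches are large, and don't read a difference of a point or two between days as real.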